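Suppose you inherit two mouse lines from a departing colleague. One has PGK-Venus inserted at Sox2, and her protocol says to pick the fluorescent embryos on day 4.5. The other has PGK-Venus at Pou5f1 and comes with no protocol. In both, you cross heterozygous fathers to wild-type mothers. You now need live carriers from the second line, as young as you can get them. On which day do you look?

It is tempting to copy her protocol, reasoning that PGK must be too weak before the blastocyst. That could cost you a day or more, because the cassette can keep the schedule of the gene it sits in.

Ask when the embryo itself starts transcribing each host strongly, leaving aside maternal stores and trace expression. For Sox2, that is the blastocyst, which fits her late sort. For Pou5f1, it is around eight cells.

Now multiply the chance of inheritance, one half, by the share of carriers bright enough to see. For your Pou5f1 line, predict almost no positives at four cells, some dim ones at eight, and about half the embryos by the morula stage. Plan on sorting morulae.

Treat that as a first prediction, since we have only qualitative evidence from these two loci and the mechanism is untested. Track single embryos next to noncarriers, genotype them afterwards, and adopt the earliest stage that separates them cleanly. If well under half glow, suspect that you are leaving carriers in the dark dish.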